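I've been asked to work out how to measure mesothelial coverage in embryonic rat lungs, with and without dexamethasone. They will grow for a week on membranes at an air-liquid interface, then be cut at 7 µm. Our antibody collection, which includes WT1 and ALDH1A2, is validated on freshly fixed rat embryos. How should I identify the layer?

Species cross-reactivity is the obvious worry, but the validation on rat covers it.

What it doesn't cover is the move from embryo to dish. Cells kept outside the body may stop displaying their usual identifiers while remaining in place, so a good antibody can still give a false census. I might record bare surface in both groups, or mistake a change in expression for drug-induced cell loss.

In mouse lungs cultured this way for about a week, WT1 and ALDH1A2 are both unreliable even without treatment, for unknown reasons. For rat that is only a suspicion, but I won't assume that any surface will stain.

I'll first stain several independent, untreated day-seven explants beside uncultured rat lung. A usable marker should outline both reproducibly, and blinded controls should score as normal. If only the uncultured lung passes, I'll record the mesothelium as not assessable, calculate no coverage, and try shorter cultures or validate a lineage label.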